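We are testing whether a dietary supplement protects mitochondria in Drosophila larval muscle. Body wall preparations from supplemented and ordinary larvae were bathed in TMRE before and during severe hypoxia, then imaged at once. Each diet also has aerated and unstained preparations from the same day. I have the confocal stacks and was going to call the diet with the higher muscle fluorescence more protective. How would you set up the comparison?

Ranking by overall brightness could reward the diet that leaves more damage. In hypoxic worm muscle, TMRE stains mitochondrial protein aggregates as well as polarized mitochondria, which can obscure lost potential. Whether flies behave likewise is uncertain, so first inspect unsaturated slices for bright puncta. If they are absent, omit the exclusion below.

Subtract the unstained background and segment mitochondria in focused slices, keeping the dim ones. Fit a detector's size, roundness and local contrast criteria to blinded manual picks, then freeze them across groups. Widen every punctum by about one resolution width and exclude it. Divide each larva's median remaining intensity by the same-day aerated value for its diet, and judge protection from those ratios. Present puncta per field and excluded area fraction as their own results.

Review the overlays, and see whether the ranking changes without exclusion or with different criteria. Check spot identity with an aggregate reporter, because polarized fragments can fool the detector. Add FCCP to confirm that the retained fluorescence collapses, and watch whether the puncta persist.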